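Collagen has a pattern that repeats about every 67 nanometres, producing a distinctive series of X-ray peaks. Set a piece of muscle in the resin Technovit 9100 and that series can disappear, even as the muscle's own filaments continue to register. Nobody knows why. Preserving a specimen can evidently edit it, and leave a result that still looks respectable.

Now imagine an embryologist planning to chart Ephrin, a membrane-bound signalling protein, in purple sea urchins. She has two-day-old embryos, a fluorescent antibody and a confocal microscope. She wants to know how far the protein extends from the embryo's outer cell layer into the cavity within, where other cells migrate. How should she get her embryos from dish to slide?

She too must view a living arrangement through a chemical treatment, and whatever fails to survive will seem never to have existed. Her outer cell layer, like the muscle filaments, will show up regardless. Her equivalent of the collagen signal, though the chemistry may be quite different, is a fringe of threads called cytonemes. They project up to 15 micrometres into the cavity and carry most of the Ephrin signal. Methanol loses them, as does formaldehyde in seawater or ordinary buffer, so the protein would appear confined to the cell bodies.

The threads do survive 20 minutes in formaldehyde made up in PEM, a buffer that probably works by capturing calcium and bracing the cell's skeleton. A reasonable first recipe is 4% formaldehyde, 100 mM PIPES, 5 mM EGTA and 2 mM magnesium chloride at pH 6.8. She should remove the calcium-rich seawater, add at least 20 volumes, and look for long threads with the actin stain phalloidin before committing her antibody.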